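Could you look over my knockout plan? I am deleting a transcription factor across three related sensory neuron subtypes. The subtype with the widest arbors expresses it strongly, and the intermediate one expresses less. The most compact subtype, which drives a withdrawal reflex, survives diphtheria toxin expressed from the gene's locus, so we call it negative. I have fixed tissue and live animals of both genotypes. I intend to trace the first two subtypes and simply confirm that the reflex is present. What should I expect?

Trace the compact subtype too. Expression too weak to deliver a lethal toxin dose can still supply enough factor to shape a neuron.

First quantify its transcript by fluorescent in situ hybridization, subtracting background and checking specificity in knockouts. If you find expression, predict even smaller arbors after deletion, following the other subtypes downward. Also expect a weaker reflex, and measure its latency and reliability, because a present-or-absent score hides partial loss.

This expectation rests on one factor, so estimate magnitude with a pilot. Drop it if sensitive assays find no expression.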